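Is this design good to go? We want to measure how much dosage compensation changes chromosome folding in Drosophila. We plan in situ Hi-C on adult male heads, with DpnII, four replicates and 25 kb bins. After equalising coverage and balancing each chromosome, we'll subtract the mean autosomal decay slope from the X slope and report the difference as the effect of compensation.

Best answer: Look at what else distinguishes your test object from its references. It stands alone, while each of them is attached to a twin. An attachment can affect how something bends and what it touches, so its absence can alter the pattern of a signal along with the amount.

Your autosomes are somatically paired, and your X isn't. You might expect that to steepen the X curve, since inter-homolog contacts matter more at long separations. Yet when a simulated chromosome is allowed to refold without its homolog, the curve gets shallower, with no change in chromatin state. Greater flexibility is the probable reason, though it hasn't been measured. Expect an X slope about 0.1 less negative, and expect that calling all of it compensation will probably overstate the case.

Keep the coverage matching, but add a separate control for pairing before you run. Simulate homologs started together, tethering roughly 100% of active, 75% of Polycomb and 50% of other beads. Repeat with the copies started apart and no tethers, changing nothing else, and fit both over your experimental range. Then break down the real and simulated curves by chromatin state. If inactive parts of the X shift too, lost pairing is a plausible contributor, and you should report the overall difference as probably a combined effect.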